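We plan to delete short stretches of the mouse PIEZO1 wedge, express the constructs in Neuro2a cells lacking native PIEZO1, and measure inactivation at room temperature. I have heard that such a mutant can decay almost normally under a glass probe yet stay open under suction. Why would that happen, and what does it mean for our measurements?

A hasty reading would credit all the decay to inactivation and call an impaired mutant normal. Write the current as

I(t) ∝ a(F(t)) × h(t),

where a is activation by force F, and h is the fraction not inactivated. Under a stationary probe the cell relaxes, and force drops by roughly two thirds within a tenth of a second.

Now assume that channels feel this drop and close accordingly. Approximating both factors as independent exponentials gives

1/τobserved ≈ 1/τfade + 1/τinactivation.

If fading dominates, even greatly slowed inactivation barely changes the trace. Sustained suction should keep a steadier, leaving peak/end current to reflect h.

That assumption is likely but unproven. The assays also score different things, speed in whole cells versus extent in patches, and may open the channel by different pathways.

Labs' results differ, so put wild type, a poke-negative deletion and a known slow mutant through both, scoring time constant and current remaining at a matched time. Meanwhile, pressure-clamp every deletion, and call it normal only if decay and availability after a conditioning pulse both match wild type.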